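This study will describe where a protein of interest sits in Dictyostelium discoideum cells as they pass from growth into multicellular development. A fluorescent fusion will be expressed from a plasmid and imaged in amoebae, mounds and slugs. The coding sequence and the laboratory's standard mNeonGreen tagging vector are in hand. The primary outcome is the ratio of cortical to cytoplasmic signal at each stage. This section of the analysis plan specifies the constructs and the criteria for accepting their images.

**Rationale.** The order of the fusion is the main design decision. Appending mNeonGreen to a protein leaves the fluorophore's C-terminus exposed. Such reporters can localize well during growth and yet be mostly dark in slugs, so good images of amoebae cannot qualify a construct. Degradation is suspected but unproven.

**Construction**

1. Establish which end of the protein accepts a tag.
2. If the N-terminus does, encode mNeonGreen first, followed by a linker, the protein and a stop codon.
3. If the tag must be last, use Achilles, and use it for any unfused control too. A 488 nm laser and GFP emission filter are suitable.
4. For additional channels, favor mScarlet-I over mCherry and mTurquoise2 over mTagBFP2 to reduce the risk of aggregates.
5. Consider the coaA promoter, which is more uniform in slugs than act15. It will not prevent the fading.

**Acceptance**

6. Prepare both mNeonGreen orientations and an Achilles fusion with one vector and promoter, and hold acquisition settings constant.
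7. Record intensity minus background in growing cells and in anterior and posterior regions of roughly ten slugs for each construct.
8. Compute retention = median slug intensity / median growing-cell intensity. Set aside any construct whose retention falls far below the Achilles value, since the tag or its placement is then suspect.
9. Examine entire slugs before adding unlabeled cells. A failing reporter can leave scattered, correctly labeled cells that pass for a good mosaic.
10. Screen for aggregates and verify the pattern with an independent marker. Calculate cortical ratios only for constructs that pass.

**Uncertainty.** Findings differ between laboratories, and the benefit of putting mNeonGreen first has been shown only with Lifeact. The acceptance steps are therefore required for our own protein and strain.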